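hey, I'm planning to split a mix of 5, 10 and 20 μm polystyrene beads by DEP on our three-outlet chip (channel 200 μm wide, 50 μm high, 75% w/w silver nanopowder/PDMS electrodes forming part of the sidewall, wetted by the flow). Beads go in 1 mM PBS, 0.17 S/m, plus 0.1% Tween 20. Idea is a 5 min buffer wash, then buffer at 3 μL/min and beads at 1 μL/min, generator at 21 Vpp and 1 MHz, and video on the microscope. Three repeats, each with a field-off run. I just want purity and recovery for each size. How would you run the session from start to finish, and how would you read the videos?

Wetted silver in saline suggests electrolysis, but at 1 MHz without DC offset that's negligible, and heating should be only a few degrees. All three sizes will experience negative DEP, with the 20 μm beads deflecting furthest and the 5 μm least.

Prime out bubbles, wash for five minutes, resuspend the beads and start both flows. Once they're steady, record field-off, switch on, wait a minute, and film the outlet junction until a few hundred of each size pass. Flush and resuspend between repeats.

Count each bead once, by diameter and outlet. Purity is target beads divided by all beads in that outlet. Recovery is target beads there divided by that size across all outlets. Report mean ± SD beside field-off values.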